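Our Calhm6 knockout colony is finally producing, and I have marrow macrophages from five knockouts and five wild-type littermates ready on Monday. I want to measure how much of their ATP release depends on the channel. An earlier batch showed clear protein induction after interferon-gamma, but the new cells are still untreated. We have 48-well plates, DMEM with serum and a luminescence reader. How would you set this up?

Most people would prime with interferon-gamma and apply EDTA for a few minutes, borrowing the trigger for CALHM1. Expect the genotypes to look alike if you do. Induced CALHM6 apparently stays within the cell until it is called to the membrane, so stripping external calcium is insufficient.

Keep your cells untreated until the assay, and plate 150,000 per well in normal DMEM without chelator. Give half of each mouse's wells 1 mM ARL 67156 alone to limit ATP hydrolysis. Give the others the same inhibitor mixed with 100 ng/ml LPS and 50 µg/ml poly(I:C). Return the plates to 37°C for three uninterrupted hours, then assay that same medium by luciferase against nanomolar standards prepared in matching medium.

Your answer is (stimulated − unstimulated wild type) − (stimulated − unstimulated knockout). It may be only around ten nanomolar, depending on volume and cell number. Measure LDH to catch lysis, and because serum can degrade ATP, check that a known spike survives the incubation. The recipe has not been optimized, so a pilot with several collection times is worthwhile.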